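Anything attached to a molecule can change what it touches. That's the thread in today's reading.

Inactive Parkin normally gathers poorly on damaged mitochondria. Give the enzyme a tag that pairs with itself and it accumulates visibly, probably because each bound molecule brings partners along. Its activity then looks unnecessary for getting there.

A mutant yeast protein relieves certain defects in finishing cell division, yet with a detection tag it reportedly worsens them. Nobody knows why, so I can claim only a shared pattern: one decorated version was trusted to speak for another.

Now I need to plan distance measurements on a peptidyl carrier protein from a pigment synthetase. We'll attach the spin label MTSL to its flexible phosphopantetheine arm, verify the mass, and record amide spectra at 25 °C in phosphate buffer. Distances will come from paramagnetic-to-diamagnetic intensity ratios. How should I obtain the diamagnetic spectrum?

If I order the acetylated analogue ATSL, I'll be extending the same trust. Its head group is my tag, and the carrier's surface is where it might gain a grip. In one acyl carrier protein, ATSL slows the arm and gives two long-lived states, probably docked, doubling the most useful peaks despite a single mass. Taking one component as the denominator would roughly double the ratio, and I'd overlook real contacts. Whether my carrier does this is unknown.

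Unlike the yeast geneticist, I can't discard my label, since it generates the measurement. I can make the two versions almost identical, though, by reducing the MTSL sample itself. I'll record the holo spectrum before labelling, then all the paramagnetic data, then add fivefold excess ascorbic acid to that tube for two hours at 25 °C. With the pH checked and peak recovery complete, I'll repeat the measurements. I'll accept the reference if its peaks are single and lie close to the holo positions.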